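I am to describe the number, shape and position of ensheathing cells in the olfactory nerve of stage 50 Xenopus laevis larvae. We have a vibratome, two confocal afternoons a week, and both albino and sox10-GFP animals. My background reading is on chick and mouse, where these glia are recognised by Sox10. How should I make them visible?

The transgenic animals are tempting, but I would be defining a cell type by a label whose reputation comes from other species. Expression need not carry over, and a transgene need not follow its gene. Whatever the label misses then looks absent, and whatever it catches looks typical.

All three of my measurements would inherit that selection. Reasoning can't tell me how bad it would be, but in this nerve sox10-GFP can show just a few round cells, mostly near the surface, even with anti-GFP enhancement. Nobody knows why, or what they are. I could end up describing sparse, rounded glia in a nerve full of elongated ones.

The fusiform cells that wrap the axon bundles are revealed by vimentin, about 300 per nerve and at all depths, so I'll start there. I'll electroporate fluorescent dextran into the nose about three days ahead, fix for one hour, and cut 300 µm horizontal slices. These get vimentin antibody at 1:250 for two nights at 4°C, plus a nuclear stain. In stacks resliced at anterior, middle and posterior levels, I'll look for processes surrounding axon-filled spaces, since vimentin may label fibroblasts too. Other labs' results are mixed, so my pilot will use the transgenic larvae and count both labels in the same nerves.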